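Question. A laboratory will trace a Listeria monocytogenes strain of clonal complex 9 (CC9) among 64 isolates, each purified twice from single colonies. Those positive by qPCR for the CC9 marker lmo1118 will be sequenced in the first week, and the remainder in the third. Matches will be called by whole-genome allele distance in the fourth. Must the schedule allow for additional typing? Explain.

Model answer. Mixed cultures are the obvious concern, but repeated single-colony purification addresses them.

More interesting is the sorting of a population by one trait, which misfiles any members without it. Counting germ-cell bridges by the protein TEX14, for example, omits young bridges that have not accumulated it. Similarly, some members of a CC9 clone can lack lmo1118, so true matches are lost if a negative result ends their examination.

Here a negative only postpones sequencing by two weeks. All 64 genomes will be available before matches are called, and a relative without the marker will still cluster with the reference. Assays for other complexes would add nothing, so the laboratory should keep its schedule and compare the genomes in week four.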